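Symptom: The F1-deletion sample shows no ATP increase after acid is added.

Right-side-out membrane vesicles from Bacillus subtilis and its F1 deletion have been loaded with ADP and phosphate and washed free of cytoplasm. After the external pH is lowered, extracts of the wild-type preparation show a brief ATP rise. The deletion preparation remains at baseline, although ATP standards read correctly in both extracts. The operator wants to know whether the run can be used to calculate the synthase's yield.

Assessment: This is the expected result, and the deletion preparation can serve as the blank.

A flat F1-deletion trace is ambiguous when it comes from starved, intact cells. Those cells may have lost substrate-level ATP production along with the synthase, so subtracting their trace can exaggerate the enzyme's share. Whole-cell work therefore calls for an FO deletion as well, and a parallel glucose pulse for every strain.

Here the samples are vesicles washed free of cytoplasm. Neither preparation has working glycolysis, so a difference in that pathway cannot explain the traces. Even wild-type vesicles would not give a glycolytic response to glucose, and that control does not apply.

Action: Complete the ordinary calculation.

1. Convert the readings to amounts of ATP, using the standards prepared in the matching extract.
2. Divide by the membrane protein in each sample so that the preparations can be compared.
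3. Confirm from the run record that both had the same ADP and phosphate loading, temperature and pH drop.
4. Correct each preparation against an aliquot given buffer in place of acid, using R(t) = [ATP(t) − ATP(0)]acid − [ATP(t) − ATP(0)]buffer. This removes handling effects and any ATP carried in with the ADP.
5. Calculate R(wild type) − R(deletion) at each sampling time. Take the peak as the net yield, or the early slope if a rate is needed.
6. Repeat the calculation for independent vesicle preparations, and give the mean and spread.

Reporting: Describe the difference as synthase-dependent ATP formation per milligram of membrane protein, and state the size of the pH step. Show the flat trace as the negative control. The brevity of the wild-type rise is no cause for concern, since an imposed gradient soon dissipates. The result shows that the enzyme can make ATP under that gradient, but does not establish oxidative phosphorylation in a growing culture.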